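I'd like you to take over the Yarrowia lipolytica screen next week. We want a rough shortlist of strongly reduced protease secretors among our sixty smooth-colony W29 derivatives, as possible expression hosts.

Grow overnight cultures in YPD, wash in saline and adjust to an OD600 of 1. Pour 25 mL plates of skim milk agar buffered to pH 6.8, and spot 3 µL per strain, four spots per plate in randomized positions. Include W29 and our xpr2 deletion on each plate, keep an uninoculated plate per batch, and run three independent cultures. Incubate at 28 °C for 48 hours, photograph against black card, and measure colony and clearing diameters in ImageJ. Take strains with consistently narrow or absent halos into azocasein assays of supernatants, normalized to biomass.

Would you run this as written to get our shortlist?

A halo appears only after protease is made, exported, activated and allowed to diffuse through casein, so we can look for misleading losses along that route. Washing removes enzyme carried over from YPD, which means clearing will reflect secretion on the plate. Filamentous growth could distort both OD600 and colony spread, but these are smooth-colony derivatives, and modest inoculum differences are unlikely to mimic a severe defect after 48 hours.

Which enzyme gets made depends on pH. Yarrowia favors its alkaline protease, the XPR2 product, near neutrality and its acid protease under acidic conditions. Buffering at 6.8 therefore focuses us on the major protease of concern in a near-neutral expression culture, and limits changes in milk opacity caused by secreted acids. W29 and the xpr2 deletion show on every plate whether we can distinguish normal secretion from its loss.

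Once outside, the enzyme spreads through agar whose depth is fixed by the 25 mL pour. Four spots should leave reasonable room between halos. Two are controls, so we need ninety test plates for three rounds, which is manageable. The uninoculated plates will show any spontaneous change in the milk.

At measurement, a slow grower could give a small halo despite normal secretion per cell, and a spreading colony could cover some of its clearing. We record colony diameter, though, so both should be apparent, and the biomass-normalized azocasein assay should remove those false hits. That assay also checks whether a strain that looks weak on agar releases plenty of protease in liquid. Halo size compresses differences in activity, so we may miss mild reductions, but we are only seeking strong ones.

Yes, I would run this as written. I am fairly confident it will give a useful rough shortlist at this pH. The main remaining risk is carrying forward a few poor growers, and the planned supernatant assays already deal with that.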